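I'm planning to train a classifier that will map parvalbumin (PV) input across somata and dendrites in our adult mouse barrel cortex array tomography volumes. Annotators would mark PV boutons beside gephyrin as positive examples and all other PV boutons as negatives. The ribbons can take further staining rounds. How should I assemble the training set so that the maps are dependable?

Change the labeling rule, or your classifier will learn to underrate the soma. Your negatives would include one in five to one in three real somatic PV synapses, but only about one in ten dendritic ones.

Restain, and define positives as PV boutons where GAD, synapsin and VGAT persist for at least two adjoining sections and GABA-A receptor α1 lies right against one. To learn what either postsynaptic stain overlooks, have annotators choose approximately 100 PV/VGAT contacts per compartment before seeing α1 or gephyrin, then score both. Train with qualifying gephyrin-negative boutons among the positives.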